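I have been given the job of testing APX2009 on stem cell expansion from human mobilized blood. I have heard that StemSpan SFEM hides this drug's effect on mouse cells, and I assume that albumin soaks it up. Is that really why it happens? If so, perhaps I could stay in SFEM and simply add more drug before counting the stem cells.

Mouse stem cell yield roughly halves with APX2009 in polyvinyl alcohol medium, whereas SFEM shows no defect, even with extra drug. Albumin binding is only one possible reason. Inflammatory cytokines in SFEM cultures might instead replace lost signaling, though IFN-γ gives only partial, inconsistent rescue. Changing medium helps either way. Since masking isn't established in human cells, I will check any negative by running drug and vehicle in SFEM and albumin-free medium together. If absolute stem cell counts fall only without albumin, I will continue there. If neither falls, I will report both negatives.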